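Build a strict rule around your most typical successes, and it will turn away the real cases that happen to look different.

Think of counting mammary progenitors by growing single cells in gel and looking for organoids. Cells that make small clones leave wells that seem empty. You discover them only by replating those wells and watching colonies appear.

Or take FTMap, which scores protein pockets by the simulated molecules gathering there. A threshold from soluble proteins excludes many known receptor pockets, probably because the score gets divided among competing spots. The mechanisms differ, but both tests reject weak performers that are perfectly real.

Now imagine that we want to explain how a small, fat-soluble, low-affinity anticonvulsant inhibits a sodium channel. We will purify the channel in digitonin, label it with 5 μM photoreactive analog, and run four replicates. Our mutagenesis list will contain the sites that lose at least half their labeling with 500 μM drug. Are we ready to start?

Look for the fixed hurdle that nothing gets past on other evidence. It is that halving of the label, our equivalent of a visible organoid or a passing score. Real pockets that fall short would never be mutated, and we would come away believing that every site is easily competed.

So we should amend the plan. A real site can remain labeled against a hundredfold excess, possibly because the probe holds on more tightly, though nobody knows how often. Move protected sites up the list, and mark the others unresolved. Titrate the probe through its active range, and favor labeling that starts low and flattens out. Then ask whether structures or functional data support a pocket, and search one or two helical turns from the label before choosing your mutations.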